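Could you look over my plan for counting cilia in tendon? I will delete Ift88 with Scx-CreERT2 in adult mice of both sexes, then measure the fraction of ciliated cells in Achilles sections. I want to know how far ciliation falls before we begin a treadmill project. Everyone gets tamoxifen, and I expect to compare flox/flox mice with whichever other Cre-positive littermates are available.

Split those other littermates by genotype first. In the muscle stem cells of young male mice, deleting a single Ift88 copy lowers ciliation partway toward the knockout level, so counting heterozygotes as controls understates the loss. Tendon cells may or may not share that sensitivity, and your pilot can tell you.

1. Breed flox/+ parents, one carrying the driver, so that litters include Cre-positive +/+ mice. These are your controls.
2. Give identical tamoxifen courses to at least four Cre-positive mice each of +/+, flox/+ and flox/flox, for each sex.
3. Stain for cilia, score coded sections, and calculate one percentage per mouse.
4. Confirm that knockouts clearly lose cilia relative to +/+, then see where flox/+ falls.

Pooling becomes reasonable if knockouts lose cilia while heterozygotes closely match +/+, both in ciliation and in the functional outcome of your treadmill project. A nonsignificant difference with a wide interval does not show a match. Until you have one, report the drop against +/+ alone.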